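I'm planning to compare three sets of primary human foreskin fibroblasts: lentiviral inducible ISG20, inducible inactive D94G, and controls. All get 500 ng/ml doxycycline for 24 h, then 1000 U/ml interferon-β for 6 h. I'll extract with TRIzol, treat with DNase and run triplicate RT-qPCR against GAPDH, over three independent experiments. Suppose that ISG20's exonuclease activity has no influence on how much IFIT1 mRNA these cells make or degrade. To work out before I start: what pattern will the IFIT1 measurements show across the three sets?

Six hours of interferon-β at this dose should induce IFIT1 strongly. Its mRNA level reflects synthesis and decay, and if the exonuclease affects neither, active ISG20 and D94G have no catalytic reason to differ.

Could doxycycline or the overexpression itself shift the interferon response? All three sets receive the same modest doxycycline dose, so any drug effect is shared. The ISG20 and D94G lines also share the vector and the burden of making an extra protein, so that cancels in the key comparison. For both to depart from the controls, a day of expressing one small protein would have to appreciably alter a near-maximal interferon response, and nothing here suggests that it would. GAPDH should likewise be comparable across the sets.

I expect IFIT1 mRNA to be similarly high in all three. Relative to interferon-treated controls, both ISG20 and D94G should sit near 1, with Ct values normalized to GAPDH agreeing within roughly half a cycle to a cycle and no consistent ranking across the three experiments.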